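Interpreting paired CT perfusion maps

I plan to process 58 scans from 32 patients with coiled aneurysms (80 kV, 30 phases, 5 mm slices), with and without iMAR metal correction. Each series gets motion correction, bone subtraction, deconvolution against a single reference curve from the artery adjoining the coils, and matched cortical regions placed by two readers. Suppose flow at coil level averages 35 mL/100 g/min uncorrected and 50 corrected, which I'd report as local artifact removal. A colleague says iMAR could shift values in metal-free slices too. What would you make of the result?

I would not report the rise from 35 to 50 as local artifact removal yet. Your colleague is right, because your reference artery lies beside the coils, where iMAR changes the images most.

Deconvolution calculates flow in every voxel against that one arterial input curve. If streaks or photon starvation distort the curve, or iMAR's interpolation blunts the vessel's enhancement, the two reconstructions have different inputs. Flow then shifts throughout the volume, even in slices whose attenuation values are untouched. Baseline subtraction removes a constant offset, but it cannot restore the height or shape of the bolus.

The effect could be large enough to matter. Estimated flow scales roughly inversely with input amplitude, so a curve 30% smaller after correction would turn 35 into 50 with no change in the tissue curves. Matched regions and two readers would reproduce that shift faithfully, and the fact that 50 is plausible for cortex does not validate it.

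Overlay the paired arterial curves and compare flow in metal-free slices. A similar rise of about 40% there would point to the input function. Then reprocess both series using the same artery, and any venous scaling reference, in slices free of artifact. The distant slices should now agree, and whatever difference remains at coil level can be reported as the local effect of iMAR.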